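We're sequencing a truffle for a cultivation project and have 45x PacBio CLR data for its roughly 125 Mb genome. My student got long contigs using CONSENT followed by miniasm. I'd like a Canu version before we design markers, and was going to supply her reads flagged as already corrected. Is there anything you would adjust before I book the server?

Yes, book enough time for Canu to correct the original CLR data itself. Her reads can work nicely in miniasm yet leave Canu with contigs of only tens of kilobases, totaling perhaps two-thirds of your genome. Have her also assemble the raw data with miniasm and then polish, as correcting beforehand sometimes shortens its contigs as well. This advice rests on little real data, so check each result's contiguity, accuracy and length against 125 Mb. Use the whole dataset, because miniature or simulated trials can mask the loss and flip the ranking.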